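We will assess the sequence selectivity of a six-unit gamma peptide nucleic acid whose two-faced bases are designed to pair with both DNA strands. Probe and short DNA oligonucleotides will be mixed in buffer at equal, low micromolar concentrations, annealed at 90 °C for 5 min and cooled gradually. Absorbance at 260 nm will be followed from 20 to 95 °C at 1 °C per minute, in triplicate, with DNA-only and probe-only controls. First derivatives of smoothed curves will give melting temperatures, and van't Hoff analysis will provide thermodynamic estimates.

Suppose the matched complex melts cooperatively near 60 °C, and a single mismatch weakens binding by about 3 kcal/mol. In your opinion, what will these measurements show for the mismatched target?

Let's start with what absorbance at 260 nm reports, which is bases unstacking, whichever molecules they belong to. We see a melt whenever an ordered structure comes apart within our window, so we need to know where the mismatched complex should fall and what else could appear there.

We can estimate the shift as the free energy penalty times the absolute melting temperature, divided by the melting enthalpy. Six units pairing on both faces might give roughly 60 to 100 kcal/mol. With 3 kcal/mol and 333 K, we get a drop of roughly 10 to 17 °C. To push the midpoint below our 20 °C start, we would need an enthalpy of only about 25 kcal/mol, which fits poorly with a cooperative matched transition. Losing the melt off the bottom of the scan is therefore unlikely.

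Now suppose the probe did not bind the mismatched target at all. We could still see the two DNA strands melting from each other, or the probe unstacking or dissociating from itself, since its two faces can be complementary. These would mislead us if they gave a comparable transition at the same temperature. A DNA duplex about as short as the probe should melt lower and more broadly at these concentrations, and our DNA-only and probe-only curves show both backgrounds directly. With no binding, the mixture would simply follow their sum. A 3 kcal/mol penalty weakens binding about a hundredfold, which should still leave a complex this stable well populated at the cool end.

We should therefore see a cooperative transition for the mismatched target at roughly 43 to 50 °C, with its derivative peak clearly below the matched one and distinct from the summed controls. Van't Hoff analysis should recover approximately the 3 kcal/mol penalty, provided we treat the complex as three strands and compare both targets at the same temperature.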